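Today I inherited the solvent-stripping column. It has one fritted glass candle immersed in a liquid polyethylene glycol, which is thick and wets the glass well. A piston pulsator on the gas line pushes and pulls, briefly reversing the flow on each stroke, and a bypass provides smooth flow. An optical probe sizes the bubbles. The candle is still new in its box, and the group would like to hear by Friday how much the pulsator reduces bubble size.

My instinct is to get the piston running nicely and then toggle the bypass. But each backstroke could suck glycol into the frit, just as a fluidic oscillator is thought to do. My smooth-flow bubbles might then be around a third too small, making the piston look less useful than it is. A coffee break would not cure that, since the change may last half an hour or until the glass is dried.

So the unused candle is what I must protect. I will tune with the column valved off and collect every bypass reading first, once size has leveled out. An hour of those will show drift. Then comes an hour of settled pulsing at matched mean outlet flow.

My answer will be one minus the ratio of pulsed to original number-mean diameter, provided the gap is well beyond projected drift. A second replicate means draining, washing and drying both column and candle, then recovering the starting size.

The evidence for this memory is thin and comes from different hardware. I will finish on bypass to look for it, keeping those readings out of my control.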